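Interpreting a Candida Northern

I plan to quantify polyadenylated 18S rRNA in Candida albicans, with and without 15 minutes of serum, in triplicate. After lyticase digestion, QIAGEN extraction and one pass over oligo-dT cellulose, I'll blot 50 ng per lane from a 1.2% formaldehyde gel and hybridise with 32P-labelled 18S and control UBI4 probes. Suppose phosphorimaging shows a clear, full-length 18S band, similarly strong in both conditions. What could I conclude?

My probe responds to 18S sequence whether or not it has a tail, so the only evidence for polyadenylation is survival of the oligo-dT step. What would I see if no 18S were tailed? Ribosomal RNA makes up roughly 80% or more of the starting material, and one pass routinely leaves it as a substantial share of the eluate. Even a few nanograms in my 50 ng would give a clear, full-length band with a 32P probe, probably similar in both conditions. That is exactly the supposed result.

Could size help? A short tail on about 1,800 nucleotides would barely shift on this gel. UBI4 shows that mRNA was recovered, but says nothing about how well untailed RNA was excluded. Carryover could also swamp a real change in a small tailed population.

I could therefore conclude only that similar amounts of 18S are present in the selected samples. I have established neither polyadenylation nor a lack of response to serum. I would remove tails from an aliquot with oligo-dT and RNase H before selection, and see whether the band falls relative to a mock digest. I would then confirm tails by adaptor ligation and sequencing across the 3′ junction before comparing conditions.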